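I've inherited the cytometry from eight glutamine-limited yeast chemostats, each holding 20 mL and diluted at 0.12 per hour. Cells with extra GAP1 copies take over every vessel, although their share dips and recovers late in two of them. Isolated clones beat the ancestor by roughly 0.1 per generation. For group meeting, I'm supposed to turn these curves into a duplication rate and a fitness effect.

My reflex is Wright–Fisher with the right effective population size. With selection this strong, though, I'd get lovely curves, the correct s and a rate three to five times too large, its interval missing the truth. Mistimed dynamics get soaked up by the rate, and the clone competitions only check s.

So I need to simulate the vessel from inoculation, with ancestor, duplication and rival mutants. Each grows at rS/(S + k), where r is maximum growth rate, S is glutamine and k is half-saturation. I'll track nutrient supply, consumption and outflow, draw Poisson divisions, washouts and mutations, and match our generation clock.

Then I'll train a spline-flow posterior estimator on 50,000 runs from wide log-uniform priors, retrain on fresh runs, and fit each vessel. If those dips distort the early fit, I'll trim them. I should vary the rivals' parameters too.

Before quoting any Wright–Fisher rate, I'll fit simulated chemostats with known rates and divide out the excess, since the usual factor is thinly supported. My slide must say that even the chemostat rate depends on the model.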